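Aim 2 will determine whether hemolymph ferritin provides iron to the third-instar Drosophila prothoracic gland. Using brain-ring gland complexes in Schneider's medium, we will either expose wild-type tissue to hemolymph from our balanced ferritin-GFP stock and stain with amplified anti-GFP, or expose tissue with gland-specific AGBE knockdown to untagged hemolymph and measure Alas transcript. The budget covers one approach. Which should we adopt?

Review. The first option infers the movement of a nutrient from a marker on its packaging. Such designs can miss a substantial supply when it comes in a few large packages, or when marked packages are turned away.

Your mixed cages probably bear a few GFPs for up to 4,500 iron atoms, roughly a thousandfold less label per atom than tagged transferrin. Ferritin-GFP can indeed go undetected in this gland, though the reason is unproven. Amplification might overcome faintness, but could do nothing about blocked binding, so a blank might lead you to abandon a correct hypothesis.

Adopt the second option. Those glands are functionally iron-starved with normal trafficking, so delivery appears as rescue. Start with 24–48 hours, and require both Alas and red precursor fluorescence to fall below medium-only values. Include co-cultured fat body as a positive control. To attribute rescue to ferritin, show that iron-fed donors provide it and chelator-fed donors do not, that ferric ammonium citrate is no substitute, and that it survives donor transferrin-1 knockdown. Validate that knockdown by confirming that its fat bodies no longer rescue.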